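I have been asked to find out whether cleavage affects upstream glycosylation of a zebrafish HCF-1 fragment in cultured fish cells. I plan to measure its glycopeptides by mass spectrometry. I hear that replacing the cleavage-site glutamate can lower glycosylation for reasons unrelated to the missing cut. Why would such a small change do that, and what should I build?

These signals come from one enzyme both cutting and adding sugar. With the overexpressed human fragment, even conservative glutamate replacements reduce upstream sugar, while losing cleavage alone barely matters. Those mutants bind the enzyme more tightly in vitro, so they probably hold it away from nearby targets in cells. Cell-wide sequestration, expression or localization could contribute.

For zebrafish, I need to check. I will compare wild type, a glutamate substitution and a docking mutant in replicate at matched levels. Unless the docking mutant also loses sugar, I will use it, confirming with a complete recognition-sequence deletion.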